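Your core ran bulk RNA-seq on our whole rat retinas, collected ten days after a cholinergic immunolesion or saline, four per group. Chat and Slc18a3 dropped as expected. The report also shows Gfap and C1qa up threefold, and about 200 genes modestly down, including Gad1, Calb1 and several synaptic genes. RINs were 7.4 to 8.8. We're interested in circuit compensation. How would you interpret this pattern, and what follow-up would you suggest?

My best bet is cell loss with reactive gliosis, possibly extending beyond the cholinergic cells. These data do not yet show compensation. Gfap and C1qa indicate glial and microglial responses, while the decreases have three plausible sources:

- Neurons may have been lost. Starburst cells are GABAergic, explaining some of the Gad1 drop, but Calb1 is prominent in horizontal cells. A starburst immunotoxin can deplete these as severely as its target despite selective antibody staining, though this may not hold for your conjugate in rats.
- Increased glial RNA may have diluted neuronal transcripts, which would lower most neuronal markers similarly.
- Surviving neurons may have changed expression, through stress or compensation.

First, check cell-type marker sets in the existing data, including Rbpms, Lhx1, Vsx2 and Rho. Uneven decreases would argue against simple dilution. Your RINs are adequate, provided they do not separate by group.

The deciding experiment is histology at ten days in four to six rats per group. In vertical sections, separately count ChAT cells, calbindin-positive horizontal cells, GABAergic amacrines and RBPMS cells, measure layer thickness, and stain for GFAP and Iba1. Include DAPI counts and confirm losses with a second marker, because markers can fade without cells dying.

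If non-target cells are missing, you cannot attribute the changes to starburst loss alone, so titrate the toxin down alongside an untargeted conjugate control. If they are preserved, measure candidates per cell by RNAscope at ten days and four to six weeks, then test functional compensation with multielectrode or patch recordings.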